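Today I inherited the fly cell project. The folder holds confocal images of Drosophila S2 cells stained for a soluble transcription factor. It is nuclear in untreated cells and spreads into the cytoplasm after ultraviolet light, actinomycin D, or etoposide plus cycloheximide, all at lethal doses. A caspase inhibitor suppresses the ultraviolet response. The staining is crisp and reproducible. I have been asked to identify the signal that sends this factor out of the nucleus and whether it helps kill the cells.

It is tempting to write down caspases, but an inhibitor that keeps cells alive could also keep their nuclei from leaking. Crisp staining cannot tell me whether other proteins left too. The answer could also differ among my three treatments.

First I need a second nuclear protein to watch, preferably a paralog of similar size and resting distribution. If flies lack one, or it shares the suspected regulation, I will take an unrelated soluble nuclear protein. Histones and lamins could stay behind in a leaky nucleus, so they won't serve.

The essential job is imaging that pair under all three treatments. I will use the same S2 stock, labeling method and time points, including early ones before cells break apart. Checking ultraviolet light alone would tell me nothing about actinomycin D.

For each protein, I will subtract background and compute C/(C+N), with C and N being integrated cytoplasmic and nuclear intensity. Shifts must stand out from the variation among untreated replicates, and I will confirm them by fractionating the endogenous proteins.

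Each treatment then gets its own verdict. If only my factor moves, I will call it selective relative to that comparator. If both move, I will say release is not specific to it. For now, the folder shows relocation with specificity untested.

Only selective conditions go on to pathway work. I will try etoposide and cycloheximide singly if their mixture qualifies, then test candidate pathways with inhibitors and RNAi.

Whether the factor helps kill is another question. I will deplete it under every treatment, measure death, and attempt rescue with an RNAi-resistant version confined to the cytoplasm. Even protein that escapes nonspecifically might act there.

One comparator is thin evidence about the nucleus as a whole. Before claiming leakage, I would need to see an inert nuclear reporter escape.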